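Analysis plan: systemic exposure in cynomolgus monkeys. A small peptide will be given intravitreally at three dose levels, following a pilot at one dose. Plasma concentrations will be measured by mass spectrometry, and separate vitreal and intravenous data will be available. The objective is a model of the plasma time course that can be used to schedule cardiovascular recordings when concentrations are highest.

Plasma concentrations reflect the balance between arrival from the eye and systemic removal. Assuming that drug enters blood as soon as it leaves the vitreous can put the maximum far too early: about two hours for THR-687, which actually peaks after half a day to a day in rabbits and minipigs. Because findings vary among laboratories and compounds, the pilot will establish this peptide's timing.

Both immediate transfer and slow transit will be simulated beforehand. Sampling will be dense from the first hour through three vitreal half-lives and continue to six. Earlier sampling will be added if the first concentration is highest. Models will be judged on rise, peak and tail, since total area under the curve cannot reveal a delay.

If the direct prediction matches, it will set the recording times. If the peak is clearly later, we will use dA/dt = −k1·A for vitreous and dB/dt = k1·A − k2·B for transit, with A(0) = dose, B(0) = 0 and k2·B entering the central compartment. Vitreal data will fix k1, intravenous data will fix the systemic rates, and one k2 will be fitted across all available doses. After rechecking the shape, we will schedule recordings to span the observed peak.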